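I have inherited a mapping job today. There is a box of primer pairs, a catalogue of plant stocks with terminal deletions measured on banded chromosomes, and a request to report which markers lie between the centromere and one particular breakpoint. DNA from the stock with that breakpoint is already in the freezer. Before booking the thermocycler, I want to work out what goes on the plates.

What would a band from that stock tell me? Only that the sequence is somewhere in the plant. A broken chromosome can pick up a distal fragment too small to see by banding, as happened in wheat 4AL-13. I would call everything on such a piece proximal, and a second extraction would agree. One distal control would probably miss the piece altogether. I need independently broken chromosomes.

First I will confirm each marker's arm using euploid, nullisomic and telosomic DNA.

Next I will plate the boundary stock beside at least two independent stocks broken farther out, one only slightly farther. If an important gene depends on the answer, I will use the whole series.

The scores should nest, since anything surviving a large deletion ought to survive every smaller one. I will write "proximal" only when the boundary stock and all the less deleted stocks are positive. I will write "distal" when the boundary stock is negative and the others fit.

What if the boundary stock has a band that the longer chromosomes lack? Then I suspect a retained fragment and place the marker from the other stocks. A lone exception gets retested. Many markers with the same exception point to a rearrangement and get their own bin. Adding only a larger deletion would not help, because a blank there looks just like a position between the two breaks.

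Once I have plenty of scores, I will rearrange the stocks to minimize nesting violations. That table will be my authority for what each stock contains and where its break falls in the order. Close catalogue values may swap, and equal ones may conceal different breaks.

Finally, I will compare placements with an assembly or genetic map, and look at homoeologues where available, before anyone picks flanking markers. Most stocks are probably sound, but nobody has densely genotyped this one.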